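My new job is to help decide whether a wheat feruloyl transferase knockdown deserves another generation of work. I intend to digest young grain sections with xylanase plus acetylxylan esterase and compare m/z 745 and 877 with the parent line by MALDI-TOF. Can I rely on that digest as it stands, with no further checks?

Yes, it is the right starting digest. In young grain of at least one cultivar, it gives weak peaks assigned to feruloylated arabinoxylan in average spectra, where xylanase alone gives none that can be told apart. My cultivar and esterase dose still need checking, though, before a missing peak says anything about the gene. I will run adjacent parent sections with and without esterase, adding more until the 42 Da acetyl ladders clear. If both peaks remain above noise, I will phenotype the knockdown at that dose.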